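Any cancer biologist would assume that whatever a "kinase-dead" enzyme still does needs no kinase activity. But the K78I mutant of LKB1 restores a gene expression programme that a truly inactive mutant cannot. Probably a trickle of activity is all that the programme requires.

Now think of mice in which a single genetic stop signal shields most liver cells from a cell-killing treatment. Over weeks, their livers can scar anyway, perhaps because a slight leak is multiplied across so many cells. Twice, then, we've called something off when it still has effects.

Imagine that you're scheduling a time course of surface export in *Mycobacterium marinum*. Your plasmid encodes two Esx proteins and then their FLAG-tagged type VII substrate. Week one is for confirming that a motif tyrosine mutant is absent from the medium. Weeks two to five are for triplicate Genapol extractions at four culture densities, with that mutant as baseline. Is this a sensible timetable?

Notice that you certify your zero with one readout and use it in another, where a partial block may look quite different. The motif mutant is your K78I, or your single stop, and the extract is where its remaining capacity could show. You might pass week one, then spend a month subtracting away your entire signal.

We don't know that a simple leak is responsible here, and the evidence is slim. But a motif mutant can release nothing detectable and still give a roughly wild-type Genapol band. So put cloning time at the front, and delete the esx pair, which can remove both signals. Keep the promoter, ribosome-binding site and tagged substrate as they are. Then blot cells, medium, extract and extracted pellet, and start the time course only when the control makes the protein and both medium and extract are blank.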